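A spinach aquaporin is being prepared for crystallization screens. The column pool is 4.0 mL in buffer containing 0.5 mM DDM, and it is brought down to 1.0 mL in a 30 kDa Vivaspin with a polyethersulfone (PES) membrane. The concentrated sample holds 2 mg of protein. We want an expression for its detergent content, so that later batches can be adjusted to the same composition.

Calculate the free detergent with an empirical factor matched to the device and starting concentration, then add what the protein carries. The formula follows from conservation of detergent.

Consider buffer alone. A volume V at concentration c₀ is concentrated n-fold, leaving a retentate at concentration c. The pooled filtrate has concentration p. If nothing sticks to the device,

c₀V = cV/n + p(V − V/n).

Multiplying by n/V and rearranging gives c = nc₀ − (n − 1)p. Define the concentration factor as cf = 1 − p/c₀. Then

c = c₀[1 + cf(n − 1)], and cf = (c − c₀)/[(n − 1)c₀].

A factor of zero means free passage, and one means complete retention.

Nothing in this balance fixes p, and comparing micelle mass with the cutoff will not supply it. DDM micelles weigh about 70 kDa, yet dilute DDM crosses 50 kDa PES with cf near zero. On 30 kDa PES or 50 kDa regenerated cellulose, cf is roughly 0.6. A different starting concentration can also change the factor substantially.

For the aquaporin, c = 0.5 × (1 + 0.6 × 3) = 1.4 mM, or 1.4 µmol in the retentate. Bound DDM stays regardless of cf and is usually below two grams per gram of protein. A provisional one gram per gram adds about 3.9 µmol, which exceeds the free amount and makes a sample assay worthwhile.

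To raise a mixture of volume M, holding a total amount A, to target T with stock S, solve A + Sv = T(M + v). The volume to add is v = (TM − A)/(S − T).

Finally, since the suggested factors have limited replication, spin buffer identically and assay the feed, retentate and filtrate to test the balance. Measure the real sample too, because abundant protein, lipid or fouling may increase retention.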